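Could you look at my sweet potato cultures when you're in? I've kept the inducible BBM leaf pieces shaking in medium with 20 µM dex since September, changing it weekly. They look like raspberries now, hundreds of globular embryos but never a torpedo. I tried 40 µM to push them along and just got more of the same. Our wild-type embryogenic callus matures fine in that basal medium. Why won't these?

Most likely it's the continuous dex. BBM starts embryogenesis, but while it stays active, the embryos keep budding new globular ones instead of developing. That would explain the raspberries, and why 40 µM gave more of the same. Your wild-type result suggests the medium is fine.

Wash some clusters three times in dex-free medium, tease them into 1 to 2 mm pieces, and spread them thinly on your usual maturation medium without dex or auxin. Move them to fresh plates after two or three days and again at a week, because dex leaches out of the tissue. Plating on filter paper makes this easy. Run 0, 0.2 and 2 µM alongside a 20 µM control, in case they prefer a gradual withdrawal, and keep one flask going as backup. I'd look for elongation in two to four weeks.

If they stop budding but stall, try about 4 µM ABA for two to three weeks, then hormone-free medium. If they keep budding without dex, try 0.1 to 0.2% activated charcoal to remove carryover. Budding beyond that suggests leaky BBM activity, so switch lines.

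Long induction can also reduce the ability to mature, so start some fresh leaf pieces now and withdraw dex as soon as globular embryos appear. If those stall too, lay new pieces on dex-free plates, each topped with an alginate bead soaked in 10 µM dex. In PLT1/WOX5 tomato, this gives fewer embryos, but they can mature, perhaps through less crowding or a lower dose. It may not carry over to sweet potato, so check by counting cotyledonary embryos per piece.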